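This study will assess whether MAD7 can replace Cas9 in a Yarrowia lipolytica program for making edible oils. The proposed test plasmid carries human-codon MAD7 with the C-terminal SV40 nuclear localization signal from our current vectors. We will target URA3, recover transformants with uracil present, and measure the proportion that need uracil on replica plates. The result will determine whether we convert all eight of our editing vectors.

The primary analysis will compare two localization signals. In Komagataella phaffii, SV40 leaves human-codon MAD7 with about a tenth or less of the GUT1 disruption it reaches with that yeast's Set7 signal. Yarrowia could show a similar gap, in which case testing SV40 alone would undersell the enzyme.

We will add an otherwise identical plasmid bearing one C-terminal Set7 signal. Both versions will receive the same three guides at TTTN sites, and Cas9 targeting URA3 will serve as the control. For each combination, we will record colony yield and divide uracil-requiring clones by clones tested, scoring about 40 in each replicate transformation.

If Set7 edits well and consistently leads, the eight vectors will receive it. If SV40 edits well and matches or beats it, SV40 will stay. If Cas9 also fails, we will repair the procedure before interpreting anything. If only Cas9 performs well, we will try another MAD7 coding sequence with both signals and keep the program on Cas9 in the meantime.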